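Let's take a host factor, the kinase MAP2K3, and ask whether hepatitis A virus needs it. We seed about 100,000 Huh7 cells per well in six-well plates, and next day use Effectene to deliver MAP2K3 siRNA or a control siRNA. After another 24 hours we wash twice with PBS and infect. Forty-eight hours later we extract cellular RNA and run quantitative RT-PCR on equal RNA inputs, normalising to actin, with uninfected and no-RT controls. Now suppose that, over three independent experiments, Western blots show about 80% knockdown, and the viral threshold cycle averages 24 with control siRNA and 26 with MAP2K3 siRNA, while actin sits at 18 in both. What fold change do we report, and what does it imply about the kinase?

I'll follow the viral RNA from the inoculum. Some virus enters and replicates, while some merely sticks to the cells and is extracted with them. Hepatitis A virus grows slowly, so leftover input could contribute at 48 hours. Both arms receive the same inoculum, though, and a shared background would shrink the difference. Some progeny leaves in the medium, but much of this virus stays cell-associated, so increased export is an unlikely explanation for losing three quarters of the signal.

Could the siRNA simply be killing or slowing the cells? Fewer cells would yield less total RNA, but equal inputs and actin normalisation remove that effect. Actin at 18 doesn't prove equal viability, since I equalised the input, but it argues against degraded RNA or a collapse in host transcripts. Toxicity would have to cut viral RNA fourfold within the surviving cells while sparing actin, and nothing here suggests that.

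At the PCR, the uninfected and no-RT controls cover stray amplification. Viral Ct minus actin Ct is 6 with control siRNA and 8 with knockdown, so ΔΔCt is 2.

Assuming near-doubling per cycle, I would report a fold change of 0.25, meaning fourfold or 75% less cell-associated viral RNA. This supports MAP2K3 being needed for efficient viral RNA accumulation in Huh7 cells. With about 20% of the protein remaining, it doesn't establish whether the requirement is absolute, nor which step is affected. A second siRNA or a rescue would confirm the attribution to the kinase.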